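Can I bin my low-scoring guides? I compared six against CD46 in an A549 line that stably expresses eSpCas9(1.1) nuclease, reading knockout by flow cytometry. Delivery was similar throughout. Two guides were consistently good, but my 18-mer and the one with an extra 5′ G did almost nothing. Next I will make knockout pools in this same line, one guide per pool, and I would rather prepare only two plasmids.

Yes, prepare the two good ones. Discarding weak cutters is a mistake when you are moving to paired D10A nickases, because those guides, including short or extended ones, can work well with a partner. In that case you would screen the pairs with the nickase itself.

Your pools will use the same nuclease in the same cells as your comparison, so your ranking applies directly. Make a separate pool with each winner, include a non-targeting control, and confirm CD46 loss by staining and sequencing.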